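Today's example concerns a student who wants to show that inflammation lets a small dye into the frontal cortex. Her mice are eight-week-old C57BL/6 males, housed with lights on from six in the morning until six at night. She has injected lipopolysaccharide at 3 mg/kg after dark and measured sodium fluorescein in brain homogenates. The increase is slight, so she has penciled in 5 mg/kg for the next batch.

That increase could buy her some leak at the price of dead mice. With one injection, there may simply be no dose that is both effective and survivable. What she should change is the number of injections. She gives 2 mg/kg intraperitoneally at seven tonight, repeats it at seven tomorrow night, and runs the fluorescein assay 24 hours after that. She can reasonably expect reproducible leak and almost no losses. Not every laboratory sees the same thing, though, so she should verify both in a small group alongside vehicle controls, as should you.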